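A few hundred base pairs from the edges of some silenced regions in fly chromosomes sits a peak of histone H3.3. This variant usually indicates rapid histone exchange, yet direct labelling shows slower exchange there. It may simply be favoured in nucleosomes that are seldom replaced.

Tick larvae on a treated rodent can mislead in the other direction. Their number may barely change between inspections although some have fed and left, because others have attached late or grown visible. Gathering the fallen larvae gives the true picture. Neither a peak nor a head count separates coming from going.

**Exercise**

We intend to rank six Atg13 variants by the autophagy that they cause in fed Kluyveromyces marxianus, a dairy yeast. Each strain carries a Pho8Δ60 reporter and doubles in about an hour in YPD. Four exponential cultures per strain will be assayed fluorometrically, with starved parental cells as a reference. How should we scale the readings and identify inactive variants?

**Solution**

The ranking treats what is present as a measure of what is delivered, but the shorter the stay, the less is present. Active reporter is the counterpart of H3.3 or attached larvae, and dilution into daughter cells is the counterpart of replacement or detachment. Hourly doubling could squeeze every variant toward background, making active ones seem inert. Scaling to starved cells won't repair this, because they hardly divide. Nor is there anything to gather, as with ticks, so the loss must be slowed.

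In baker's yeast, a constitutive mutant can be indistinguishable from an equally fast-growing parent in YPD, probably through dilution. Arrest with 200 mM hydroxyurea uncovers it while leaving TORC1 signalling intact. Test that possibility here before classifying anything. Establish a dose that stops division without inhibiting TORC1 or raising parental activity, then compare protein-normalized increases at four and eight hours. Treat these as relative values, and label negatives from dividing cultures alone as inconclusive.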